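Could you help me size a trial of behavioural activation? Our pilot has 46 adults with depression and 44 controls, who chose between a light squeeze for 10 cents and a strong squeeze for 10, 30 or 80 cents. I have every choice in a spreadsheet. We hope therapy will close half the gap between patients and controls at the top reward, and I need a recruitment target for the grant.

The usual approach takes the gap from everyone's pooled choices, but that includes people who squeeze hard on every trial, even for nothing extra. They can be about three times as common among patients, making patients look keener at 10 cents and hiding a deficit at 80. A mixed model's normal random effects may not absorb them.

Findings vary between labs, so check your pilot first. Plot each person's choices by reward, count always-hard and always-easy responders separately by group, and compare the frequencies with Fisher's exact test. Then fit the same group-by-reward mixed logistic model with and without them. Report contrasts and confidence intervals at each reward and for high minus low.

Calculate your sample size from both top-reward gaps, and prespecify which analysis is primary. Exclusion selects on the outcome and lowers the mean more where more always-hard responders leave, so the restricted gap describes flexible responders only. If they are your target, allow for losing a quarter of patients by dividing the required number by 0.75.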